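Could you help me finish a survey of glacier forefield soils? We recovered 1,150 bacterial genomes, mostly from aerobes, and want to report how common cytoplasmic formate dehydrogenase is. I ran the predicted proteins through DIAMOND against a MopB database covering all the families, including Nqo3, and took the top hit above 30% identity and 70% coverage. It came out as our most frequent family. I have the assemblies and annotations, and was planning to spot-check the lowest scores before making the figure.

Please extend that check to every hit, and make it a check of the metal ligand. Many of your aerobes will have complex I, whose Nqo3/NuoG subunit shares the enzyme's fold and iron-sulfur domains but lacks its cofactor. Scores barely register the missing ligand, so NuoG can be misassigned even with Nqo3 in the database. The share could be substantial, and you will have to measure it in your own genomes.

1. Go back to the assemblies, search the nucleotide sequences, and translate the entire matching genes. Your predicted proteins may end prematurely at selenocysteine codons. Make sure both translation and alignment preserve that position.

2. Put all candidates into an alignment with characterized formate dehydrogenases and Nqo3/NuoG proteins. Map the metal-binding residue from a solved enzyme structure. The iron-sulfur cysteines occur in both groups, so be sure you have the right column.

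3. Accept sequences with cysteine or selenocysteine in that column. Reject well-aligned sequences with neither, however good their DIAMOND scores. Set aside fragments and uncertain alignments as unresolved. Your figure depends chiefly on this step.

4. Compare those decisions with a phylogeny and the surrounding genes. A candidate among nuo genes points to NuoG, whereas one beside formate dehydrogenase partner subunits supports the enzyme. If many genomes have complex I but no assigned NuoG, suspect mislabeling and add more diverse references.

5. Calculate prevalence as the number of genomes with at least one accepted sequence divided by 1,150. Show a second value that includes unresolved candidates, give the proportion of hits rejected, and see whether the family still ranks first.

If you present the work before then, call these formate dehydrogenase-like or Nqo3-like homologs and avoid claiming widespread capacity. Afterward you can report genetic potential, though showing that the proteins act on formate, and in which direction, takes further evidence.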